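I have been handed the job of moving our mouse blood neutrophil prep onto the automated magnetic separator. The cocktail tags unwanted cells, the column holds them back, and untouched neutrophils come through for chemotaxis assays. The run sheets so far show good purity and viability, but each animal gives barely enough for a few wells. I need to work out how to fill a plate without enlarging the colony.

Before I adjust the instrument, I should think about what enters it. Mouse neutrophils often have platelets stuck to them, and those cells are probably pulled out with the unwanted fraction. An automated column would do that just as a hand magnet would. A gentle spin only clears loose platelets, and AMD3100 would give me a different population while leaving the loss in place.

So I want the platelets gone before the blood is drawn. That might double or triple my yield, although support is thin and our cocktail and anticoagulant could matter. I will pilot it, including the dose.

Once ethics approval is in place, I will give about 2 µg/g of depleting anti-GPIbα intravenously, several hours to a day ahead, with isotype antibody for controls. The mice will bleed easily and need gentle handling. Any carrying human FcγRIIA need close watching for shock or thrombosis. I want platelet counts down by over 90%, checked through CD41 because the injected antibody occupies GPIbα.

Then I will bleed terminally into anticoagulant, note the volume, and count neutrophils in an aliquot before loading the separator. Purified cells over blood volume gives yield. Purified cells over starting neutrophils gives recovery, which tells me whether I lost fewer or merely started with more.

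I will stain for CD41 on Ly6G-positive cells in both input and output, and compare the groups for purity, viability, CD62L, CD11b and adhesion to our coating. I will switch if recovery rises without activation. Mice per plate will be cells needed divided by (yield × volume per bleed), rounded up.

I would drop the idea if few input cells carry platelets, or if we later need native complexes or platelets from these same animals. If we ever see weak adhesion to immune complexes under flow, I should try lower shear and pre-perfused platelets expressing human FcγRIIA before faulting the prep.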